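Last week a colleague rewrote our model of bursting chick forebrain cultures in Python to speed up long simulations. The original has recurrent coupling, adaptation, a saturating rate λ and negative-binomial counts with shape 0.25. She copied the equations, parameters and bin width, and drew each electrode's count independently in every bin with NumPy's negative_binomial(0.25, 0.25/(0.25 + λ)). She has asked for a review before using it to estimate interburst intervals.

Most people would begin by copying everything over and comparing free runs, and that is sufficient here. Such ports go wrong when Poisson sampling replaces the overdispersed counts, whose clusters of zeros appear to finish off bursts. The same weights then tend to yield plentiful but drawn-out bursts.

Her call has mean λ and variance λ + λ²/0.25, exactly as in the original, so that noise is intact. No correction or refit is needed. She should do the ordinary comparison of burst lengths, sizes and spacing between versions, then start the long simulations.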